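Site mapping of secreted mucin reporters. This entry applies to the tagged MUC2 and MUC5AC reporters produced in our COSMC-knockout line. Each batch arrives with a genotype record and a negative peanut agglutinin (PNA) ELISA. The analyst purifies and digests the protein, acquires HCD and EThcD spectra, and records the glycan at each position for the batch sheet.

1. Treat core 1 as possible. This line lacks the chaperone but retains the synthase gene, and small amounts can pass unnoticed by PNA. Other groups' results disagree, so examine each batch.

2. Purify by tag or Jacalin. Both recover Tn and core 1, whereas VVA favors Tn.

3. **Always search Hex1HexNAc1 (+365.1322 Da) together with HexNAc (+203.0794 Da).** Allow mixed, fully occupied Ser/Thr sites. Searching Tn alone exaggerates batch homogeneity.

4. Add NeuAc (+291.0954 Da each) when untreated samples show m/z 274.092 or 292.103, because these ions indicate sialylation.

5. Check candidates for m/z 366.140 and a 162.0528 Da gain over the all-Tn precursor. Localize by EThcD, since core 1 plus Tn weighs the same as galactosylated core 3. Record unresolved positions as ambiguous.

6. Review unexplained hexose increments to catch missed forms. List abundances as estimates, since ionization differs among glycoforms.

7. Fill requests for core 1-free protein from a C1GALT1 knockout, which removes the enzyme itself, and confirm the product by MS.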